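**Study guide: When a good match gets a bad grade**

A healed shark bite leaves a hollow in a whale's skin. It can be clearest from an angle, probably because shadows outline it, yet photograph rules borrowed from fin matching demand side-on views. Identifying evidence is thus thrown out because the rule was written for a different sort of example.

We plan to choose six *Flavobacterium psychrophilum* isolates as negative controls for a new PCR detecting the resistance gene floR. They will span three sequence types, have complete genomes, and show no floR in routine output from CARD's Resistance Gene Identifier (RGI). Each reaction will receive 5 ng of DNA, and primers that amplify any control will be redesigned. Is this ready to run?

The plan equates failing a screen with being negative, although screens also turn away unconventional positives.

- The viewing rule corresponds to RGI's bitscore cutoff.
- The angled scar photograph corresponds to a real floR variant.
- The unrecognised whale corresponds to a carrier accepted as a negative control.

Correct amplification would then look nonspecific, and good primers would be abandoned.

The controls need further vetting, since RGI can class an intact floR with 99% protein identity as Loose and omit it. Repeat the search with `--include_loose`. As a working rule, disqualify isolates with a floR hit of at least 80% identity, even a partial one, since a fragment containing the primer sites could still amplify. Check the remainder with ResFinder, including imperfect matches, and choose six in which neither tool detects the gene.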